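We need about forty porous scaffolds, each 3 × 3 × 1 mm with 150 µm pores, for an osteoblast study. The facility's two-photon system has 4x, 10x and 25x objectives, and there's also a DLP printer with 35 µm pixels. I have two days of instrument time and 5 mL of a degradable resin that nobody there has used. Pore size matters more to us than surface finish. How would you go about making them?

I'd use the DLP, provided the resin cures at its wavelength. A 150 µm pore is about four pixels wide, which is feasible with tuning, and all forty could print together in under an hour or so. Beforehand, check that the resin has a suitable initiator and absorber, and arrange a small vat and platform that work with 2 to 3 mL.

Spend the first morning measuring cure depth on small drops at five or six exposures. Aim for 50 to 75 µm with 25 µm layers. Then print lattices with four, five and six pixel pores and four pixel struts, since pores usually come out undersized. Wash them in a compatible solvent, cut them open and measure in both directions. If horizontal channels close, reduce exposure or add an absorber, starting near 0.1%.

On day two, print about fifty. Flush the pores thoroughly before post-curing, or trapped resin will block them permanently. Use the spares to check cytotoxicity, sterilisation and pore size after soaking in medium.

If the pores won't stay open by the first afternoon, try the two-photon 10x with coarse hatching, timing one scaffold before committing, as forty may exceed your booking. The 4x is faster, but its long voxel can close horizontal pores, and the 25x is too slow.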